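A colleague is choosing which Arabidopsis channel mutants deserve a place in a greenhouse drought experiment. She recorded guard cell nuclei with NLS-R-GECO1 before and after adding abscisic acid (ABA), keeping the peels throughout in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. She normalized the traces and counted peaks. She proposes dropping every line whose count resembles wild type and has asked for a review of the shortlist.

A shortlist drawn from these counts could discard the very mutants she wants. The bath's 20 µM CaCl₂ can generate nuclear peaks without ABA, even in 50 mM KCl, so a line with impaired hormone signaling may score normally. Reanalysis is unlikely to rescue the ranking, because irregular ABA responses are hard to distinguish from that activity.

She should repeat the imaging before dropping anything. The stomata should still open in complete buffer, but both the five-minute baseline and the 45-minute ABA treatment should use buffer made without CaCl₂. Time in that buffer beforehand should be brief. A closing five-minute exposure to 100 mM CaCl₂ will show whether unresponsive nuclei can report calcium at all.

The effect has not been widely replicated, so she should first compare the two buffers in complete vehicle-only runs and establish that wild type retains its ABA response. She can then normalize each new trace to its quiet baseline as (F − F₀)/F₀ and select lines using both peak count and area under the curve.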